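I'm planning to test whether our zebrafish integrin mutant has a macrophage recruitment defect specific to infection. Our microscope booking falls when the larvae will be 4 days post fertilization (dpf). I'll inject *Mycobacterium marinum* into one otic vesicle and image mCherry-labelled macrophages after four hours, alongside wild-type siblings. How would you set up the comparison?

Start by filming infected and mock-injected siblings from one to five hours, with stacks extending beyond the ear. At 4 dpf, macrophages cluster around the vesicle, so an empty interior need not mean failed recruitment. They get in less readily than at 3 dpf, though only qualitative imaging supports that comparison.

If many recruits sit outside, try adding a band count to the interior count. Draw the band where infected fish exceed mocks, and settle it before looking at mutants. This readout is unvalidated, so check other widths and give each genotype its own mocks.

For specificity, compare macrophage numbers and responses to leukotriene B4. Even if both are normal, wound recruitment could be impaired. Amputate tail fins of uninfected mutants and siblings at 3 dpf, count recruits four hours later, and limit your claim to the stimuli tested.

Keep your booking and image widely. If the answer changes with band width, repeat the infection at 3 dpf, when counting inside at four hours works.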